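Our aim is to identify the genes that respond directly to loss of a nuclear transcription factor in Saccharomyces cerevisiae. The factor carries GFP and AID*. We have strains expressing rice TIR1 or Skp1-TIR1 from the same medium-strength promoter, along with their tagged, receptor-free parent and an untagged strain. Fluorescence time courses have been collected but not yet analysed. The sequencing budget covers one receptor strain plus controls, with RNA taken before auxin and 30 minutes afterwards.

We will settle the receptor before sequencing, because the gene list is meaningful only if the factor is gone at sampling. Tethered Skp1 might seem likely to speed ligase assembly, but in budding yeast it can slow degradation. Nuclear clearance may take about two hours, against roughly twenty minutes with plain TIR1. Direct targets could therefore appear unresponsive in the fusion strain.

1. We will subtract background and plot F(t)/F(0) for each strain, using the auxin-treated parent to reveal dips unrelated to degradation.
2. We will calculate leak = 1 − F(receptor)/F(no receptor) without auxin. Plain TIR1 may remove about a third of the baseline, whereas the fusion should remove little.
3. We will choose the least leaky strain that clears before 30 minutes, which will probably be plain TIR1.
4. We will compare its uninduced transcripts with those of the untagged strain to flag genes already disturbed.

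If that disturbance is unacceptable, we will use the fusion and sample later, accepting more indirect effects. These expectations rest on limited reporter evidence, so our own curves will decide.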